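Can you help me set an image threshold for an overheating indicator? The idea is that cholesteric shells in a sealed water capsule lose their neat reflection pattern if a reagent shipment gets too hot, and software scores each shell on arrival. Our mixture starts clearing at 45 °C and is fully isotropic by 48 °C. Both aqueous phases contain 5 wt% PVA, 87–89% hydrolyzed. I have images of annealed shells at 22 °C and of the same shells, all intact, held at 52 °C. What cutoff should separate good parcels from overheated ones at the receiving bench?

You cannot set the cutoff from those images, because an overheated parcel will have cooled before anyone reads it. With 5 wt% of 80–89% hydrolyzed PVA, shells that look sound while isotropic can break within seconds of returning to cholesteric. Your software might have no shells left to score, and missing shells could also mean mechanical damage.

First, reformulate, as this matters most. Use at least 98% hydrolyzed PVA on both sides of the shell. I would choose 5 wt% of a 99+% grade, 85–124 kg/mol, dissolved at 90–95 °C and cooled. It keeps tangential anchoring right up to clearing, whereas your present grade starts changing texture about 1.5 K early. A longer-chain version of your present grade will not prevent rupture.

Second, produce and anneal the new shells while cholesteric, without ever clearing them. Image them at 22 °C as your unexposed reference.

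Third, count a small sample, approach 45 °C at about 0.3 K/min, and continue to 52 °C. Start a video, cool to 22 °C, and recount. Look for birefringence returning evenly, since separate, strongly birefringent islands tend to accompany failure. If shells break, confirm the grade in both phases before adjusting the cooling rate.

Fourth, image the cooled survivors as your exposed reference. They should show an irregular fan texture with randomly oriented helices. It reorganizes very slowly, but keep imaging for your longest delivery time to check that the signal lasts.

Finally, score the uniformly reflecting fraction of each shell's image. Place the cutoff between the unexposed shells and the most recovered exposed ones, then validate it on fresh capsules.

The survival evidence is only qualitative, comes from one family of short-pitch mixtures, and does not cover repeated cycling. A parcel might overheat on several afternoons, so run several cycles yourself and count intact shells after each.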